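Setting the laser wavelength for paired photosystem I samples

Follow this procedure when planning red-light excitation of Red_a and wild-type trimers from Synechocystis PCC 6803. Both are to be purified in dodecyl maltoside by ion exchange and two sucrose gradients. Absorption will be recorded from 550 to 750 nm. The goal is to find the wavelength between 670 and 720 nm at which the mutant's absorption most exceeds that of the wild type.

Direct subtraction is the usual approach, and it can mislead at 350–520 nm, where unequal loose carotenoid mimics a mutation effect. This scan lies outside that absorption, whatever the pigment's origin, so two gradients suffice.

1. Measure both samples in the same buffer at an optical density of 0.8 at 680 nm, so that conditions match.
2. Scale the 550–750 nm areas to 96 for Red_a and 95 for wild type, to reflect their chlorophyll counts.
3. Subtract wild type from mutant to reveal the added absorption, and set the laser to the largest positive difference within 670–720 nm.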